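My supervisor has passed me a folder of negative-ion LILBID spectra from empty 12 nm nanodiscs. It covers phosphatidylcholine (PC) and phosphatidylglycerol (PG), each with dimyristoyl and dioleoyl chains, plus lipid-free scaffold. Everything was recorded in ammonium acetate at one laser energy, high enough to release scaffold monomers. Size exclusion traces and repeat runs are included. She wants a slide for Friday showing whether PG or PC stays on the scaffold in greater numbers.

My first instinct is PG, since it is charged and can donate hydrogen bonds. But that chemistry buys no extra retention here, and averaging by headgroup would blur the real pattern. I need four bars, paired by chain type.

The dioleoyl pair should be level. Dimyristoyl PC should sit almost as high, while dimyristoyl PG should fall to a little over half. Smaller scaffolds would lower the dimyristoyl counts, but these discs are all one size.

I will screen the traces for heterogeneity and the spectra for scaffold trimers or tetramers. Then I will measure each monomer's full width at half maximum on a mass axis, subtract the lipid-free width and divide by that lipid's own mass. The caption must say this measures spread, since a mean would require the centroid shift. Resolved adducts will be my cross-check, and bars within two lipids are tied unless the repeats say otherwise.

If PG does drop, I cannot say whether length or saturation caused it, because both change together.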